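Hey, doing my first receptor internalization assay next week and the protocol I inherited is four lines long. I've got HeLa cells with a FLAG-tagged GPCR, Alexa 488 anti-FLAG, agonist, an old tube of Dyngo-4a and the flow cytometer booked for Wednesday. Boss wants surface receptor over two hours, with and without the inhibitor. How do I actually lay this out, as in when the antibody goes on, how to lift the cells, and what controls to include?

Give agonist first, then stain on ice, so you measure what remains on the surface. Prelabeling would count internalized receptor too.

Seed 12-well plates to reach 80% confluence on Wednesday. Serum starve for 30 minutes, then add 30 µM Dyngo-4a or matched DMSO for another 30 and keep it present throughout. Avoid serum and BSA here, since they bind the drug. Add saturating agonist at 120, 60, 30, 15 and 5 minutes before a shared finish, in duplicate.

Move the plates onto ice, wash with cold PBS and lift with cold PBS containing 5 mM EDTA, scraping gently if needed. Trypsin cuts FLAG. Wash, then stain for 45 minutes on ice at about 2 µg/mL in PBS with 1% BSA, adding 1 mM calcium if your clone is M1. Wash twice, add a viability dye and collect 10,000 live singlets.

Include unstained cells, stained untransfected cells, and no-agonist wells for both DMSO and Dyngo. Subtract the untransfected median fluorescence and express each arm as a percentage of its own no-agonist value. Plan on three independent runs.

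Test that old Dyngo beforehand, as it should largely block a 10 minute uptake of fluorescent transferrin. If it fails, buy fresh or use 0.45 M sucrose as a cruder block for the early time points.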